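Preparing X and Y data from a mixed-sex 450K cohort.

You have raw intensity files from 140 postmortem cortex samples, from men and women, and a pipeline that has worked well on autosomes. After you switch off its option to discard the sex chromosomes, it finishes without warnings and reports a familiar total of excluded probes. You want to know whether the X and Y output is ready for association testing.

A normal total can conceal a variant filter that never touched X. The Chen 2013 polymorphic list, for example, names no sex-chromosome probes, although its overall rate would imply substantial losses there. The first two steps matter most.

1. Match every exclusion list against the manifest and count distinct probe IDs on each chromosome. No X entries means no X coverage. A Y count in single figures, or zero, is ordinary and may be correct.

2. If X is missing, substitute a recent variant annotation that you have confirmed includes it. Prefer one that examines the extension site and the probe's final five bases. Excluding variants with minor allele frequency above 1% should cost about 150–180 probes, or 1–2% of X. Lists define polymorphism differently, and the number truly affected is uncertain. If your donors' ancestry is poorly represented in the reference, also inspect fluorescence intensities for genotype-like clusters.

3. Audit the cross-reactive list independently. Chen's does include X and Y, so shared authorship tells you nothing about coverage. Roughly 800–1,300 X and 115–175 Y flags are reasonable.

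4. Judge Y detection p-values and variability using only donors who carry a Y. The others contribute background, so a pooled rule such as p > 0.01 in over 1% of samples can discard most good Y probes. Bead counts and X detection can stay pooled.

5. If you will infer X inactivation from promoters, consider dropping repetitive elements and cancer-testis gene promoters. The latter are usually methylated whatever their inactivation status. Verify unique alignment for hits in retained repeats or the X-transposed region.

6. Print removals by chromosome after each stage, and trace any surprising zero or near-complete loss. Record each list's reference version, frequency cutoff and actual removals. If your only variant list lacked X entries, describe X as unfiltered for polymorphisms.

Leave the autosomal settings as they are.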